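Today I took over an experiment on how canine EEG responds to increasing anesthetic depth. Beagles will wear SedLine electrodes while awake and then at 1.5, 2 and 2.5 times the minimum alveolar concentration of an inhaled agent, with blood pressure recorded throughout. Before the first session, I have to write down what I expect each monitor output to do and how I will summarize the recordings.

My first instinct is that artifact will vanish once the dogs lie still, and that anything flagged can go. But SedLine sometimes flags heavily suppressed EEG without movement, so that rule could discard my deepest data.

I will therefore predict movement and suppression separately for each condition. Awake dogs should give moderate artifact, and continuous anesthetic EEG almost none. Heavy suppression could go either way. With sevoflurane I should be ready for about half the recording to be flagged, far more than awake. With isoflurane or propofol, artifact at peak suppression may be lower than awake. The reason is unknown, and low artifact will never prove that a dog is unsuppressed.

Next I will export artifact, suppression ratio, muscle activity and raw EEG together, and run pilots to learn where heavy suppression starts and whether it gets flagged. Dogs can differ by tens of percentage points, so I will summarize each animal in each condition before averaging. I will plot artifact against suppression and muscle activity within dogs, without converting one index into another.

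The decisive step is looking at the flagged traces. Nearly flat EEG with little muscle activity and acceptable impedance suggests suppression, and calls for a check of dose and blood pressure. High muscle activity suggests movement, while poor impedance suggests an electrode fault. Where I suspect flagged suppression, I will leave the electrodes alone and see whether artifact falls as continuous EEG returns. I will also calculate 100 × suppressed time / total time from the waveform and compare it with the monitor's ratio.

Nothing gets excluded on artifact percentage alone. I will report the data lost per condition and show results with and without exclusion.

These expectations are rough. The evidence is thin and does not separate depth from elapsed time or low blood pressure, and the idea that background noise triggers the flags is untested. I would check afresh for surgery or for another monitor, species or drug.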